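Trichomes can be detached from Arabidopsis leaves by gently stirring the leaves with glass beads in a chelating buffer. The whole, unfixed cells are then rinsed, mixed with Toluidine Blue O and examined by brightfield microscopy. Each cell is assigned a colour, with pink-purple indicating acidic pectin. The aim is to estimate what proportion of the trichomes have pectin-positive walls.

Stain for about 60 minutes in 0.01% (w/v) dye before counting. The reason follows from how colour arises: a cell turns pink-purple only if it contains acidic pectin and dye has reached that pectin. Vortexed trichomes colour within 5 minutes, probably because injury admits dye. Gently stirred ones mostly stay pale that early, yet colour within an hour. An early count therefore reflects dye access and can miss most positives. The hour rests on qualitative evidence, so confirm that pink-purple cells divided by all cells examined has levelled off.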